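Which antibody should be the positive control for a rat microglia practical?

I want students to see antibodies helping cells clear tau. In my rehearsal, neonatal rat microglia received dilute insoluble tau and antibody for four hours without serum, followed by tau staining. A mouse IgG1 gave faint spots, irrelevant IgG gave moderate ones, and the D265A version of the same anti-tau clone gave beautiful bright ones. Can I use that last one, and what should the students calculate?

The faint wells are your likelier positive control. D265A cripples Fcγ receptor binding. Such complexes can apparently still get inside, but they are degraded poorly, so your prettiest wells may show failed clearance. In mouse microglia, expect around double the control signal from an effectorless antibody and one-third to two-thirds from an effective IgG1. Support for those figures is limited, so verify the pattern in rat cells.

Have students measure tau spot area above untreated background, per viable cell, and calculate lowering = 1 − (antibody value/isotype value). Positive scores mean less tau remains.

Before class, repeat over 0.01–10 µg/ml in three preparations, staining a distant epitope with a rabbit antibody. Keep D265A as the comparison, since a rebound with unchanged variable domains argues against masking. Also titrate bafilomycin A1, starting an hour early, with and without antibody. Returning spots implicate lysosomes, although tau-only wells should brighten too. Finally, confirm arrival in acidic compartments with pHrodo-labelled antibody, alongside a tau-free control.

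If those checks hold, use the unmodified IgG1.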